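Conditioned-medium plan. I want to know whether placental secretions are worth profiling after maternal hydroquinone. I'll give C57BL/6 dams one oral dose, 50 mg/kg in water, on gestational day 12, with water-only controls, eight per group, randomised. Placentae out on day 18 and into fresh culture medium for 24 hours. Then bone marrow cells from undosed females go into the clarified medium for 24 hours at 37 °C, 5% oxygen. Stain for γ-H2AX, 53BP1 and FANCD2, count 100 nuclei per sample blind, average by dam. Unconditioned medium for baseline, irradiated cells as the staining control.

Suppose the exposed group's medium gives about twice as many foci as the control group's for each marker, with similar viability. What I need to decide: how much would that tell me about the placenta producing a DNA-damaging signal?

A doubling that holds across dams would be good evidence that exposed placentae release something that promotes DNA damage in marrow cells, and enough to justify profiling.

The marrow donors were never dosed, so the effect has to arrive through the medium. Could it just be hydroquinone carried over in the tissue? That would need an active concentration to survive six days after a single dose. Hydroquinone is water-soluble, rapidly conjugated and mostly excreted within about a day, and any remaining trace would be diluted again in fresh medium. Carry-over is therefore not a credible explanation.

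The water-only placentae account for ordinary secretions and the effects of culture. Similar viability argues against foci arising from dying cells, while agreement among three markers makes a staining quirk unlikely. Blind scoring and averaging by dam give eight independent replicates per group.

The result leaves open what the factor is, and whether it breaks DNA directly or acts through replication stress. The next step is to profile and fractionate both groups' media, following the activity with this assay.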